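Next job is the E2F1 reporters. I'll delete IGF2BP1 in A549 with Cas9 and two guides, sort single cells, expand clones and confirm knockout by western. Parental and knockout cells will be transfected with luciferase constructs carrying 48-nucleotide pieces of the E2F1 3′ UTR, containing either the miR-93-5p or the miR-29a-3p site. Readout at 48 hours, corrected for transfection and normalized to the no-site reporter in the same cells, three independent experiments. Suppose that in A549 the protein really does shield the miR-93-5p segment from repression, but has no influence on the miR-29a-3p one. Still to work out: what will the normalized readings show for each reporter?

Short-insert luciferase reporters were developed for miRNA sites, which work largely as self-contained sequences. They rely on the cell supplying the miRNA and on the insert carrying everything needed for regulation. A549 cells express both miRNAs, but IGF2BP1 uses several RNA-binding domains and can depend on wider sequence context, so a 48-nucleotide piece could lose protection that operates in the full UTR. Here, however, the premise is that the protein shields this segment, and 48 nucleotides can accommodate both a protein contact and an overlapping miRNA site. The short insert is therefore no reason to predict a null result.

The comparison also assumes similar miRNA activity in parental and knockout cells. Normalizing to the no-site reporter removes general differences in expression, but not changes in a particular miRNA caused by cloning or the knockout. To hide the effect, miR-93-5p activity would have to fall enough to offset the lost protection. Modest variation is more likely and would mainly alter the size of the difference, with agreement between independent clones guarding against an unusual one.

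The miR-93-5p reporter should therefore read lower in knockout than in parental cells. Parental values will be nearer the no-site value of 1, although below it if shielding is partial. The miR-29a-3p reporter should read about the same in both, below 1 to the extent that the miRNA represses that site. Purely as an illustration, the first might fall from 0.8 to 0.5 while the second stays near 0.7.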